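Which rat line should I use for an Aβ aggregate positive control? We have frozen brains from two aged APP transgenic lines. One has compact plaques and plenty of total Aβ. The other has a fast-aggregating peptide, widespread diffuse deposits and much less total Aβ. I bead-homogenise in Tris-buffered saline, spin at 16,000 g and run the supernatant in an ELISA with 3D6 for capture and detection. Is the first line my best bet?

Best answer: People usually pick the highest total Aβ, but that counts dense cores, which mostly end up in the pellet. Diffuse deposits probably break up during homogenisation into fragments that stay suspended at 16,000 g. Your second line could therefore give more signal, even with fewer small oligomers. At 100,000 g the order can reverse, so choose by plaque compactness and spin together.

The evidence is limited and comes from mice. Assay dilution series from both lines after each spin, and take whichever supplies the most control at your target signal after 16,000 g.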